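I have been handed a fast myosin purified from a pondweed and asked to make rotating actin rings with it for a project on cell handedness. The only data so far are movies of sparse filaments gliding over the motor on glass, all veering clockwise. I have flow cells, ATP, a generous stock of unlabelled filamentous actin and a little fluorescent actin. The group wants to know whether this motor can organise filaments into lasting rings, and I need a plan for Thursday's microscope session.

My main decision is how much actin to use. Rings arise through collisions, so my instinct is to pack the surface. However, filaments first stream along the direction of perfusion and must curve out of those streams to close into rings. Crowding seems to hold the streams together, making rings later and rarer well before the glass is full. I will aim for about 15 filaments/µm², near where collective motion begins.

1. With sparse filaments, I will raise the motor loading until curvature plateaus. For a curvature of κ degrees/µm, 115/κ µm gives a rough lower estimate of ring diameter. A weakly curving motor may never make rings.

2. I will load about 2.4 µM unlabelled filamentous actin with a known trace of labelled filaments, without ATP. I will omit methylcellulose, which can destabilise rings at 0.5% or more.

3. I will wash out unbound actin, since dense actin supplied with ATP and left unwashed favours streams.

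4. I will calculate density as labelled count ÷ (area × labelled fraction). With one filament in 500 labelled, I want about 75 visible in 2,500 µm².

5. I will add ATP and record for 15–20 minutes under dim illumination. Some early rings dissolve, so I will score after ten minutes. A slow motor could need 60–90 minutes.

6. I will confirm that rings stay in place and turn clockwise, allowing for roughly a tenth of their filaments running backwards.

If streams persist, I will reduce the actin and check my wash, because waiting only partly makes up for overloading. If filaments merely circle independently, I will use more.

The target rests mainly on one motor, and the lower limit is unknown. I will therefore prepare chambers on either side of it to calibrate for our myosin and filament lengths.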